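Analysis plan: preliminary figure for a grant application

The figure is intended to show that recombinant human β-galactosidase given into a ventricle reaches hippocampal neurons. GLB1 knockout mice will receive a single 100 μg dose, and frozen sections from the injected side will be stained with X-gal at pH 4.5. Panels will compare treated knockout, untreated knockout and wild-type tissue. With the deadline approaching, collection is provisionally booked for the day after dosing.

The booking will move to 48 hours, when these neurons stain. At 3 and 24 hours, activity appears around vessel-like structures and neurons remain unstained, so next-day panels could suggest failure despite successful delivery.

Support for this interval is limited to the appearance of stained sections, and infusions vary between animals. We will therefore first collect two or three dosed knockouts at each of 24 and 48 hours. Their sections will share one staining batch with both control groups, and a neuronal marker will establish which blue cells are neurons.

Blank dosed brains with positive wild-type sections will prompt a cannula and enzyme check. Vessel staining alone at both times will prompt collection at 72 to 96 hours, whose value remains an open question. Clear neuronal staining at 24 hours will restore the original booking.

We will photograph matched hippocampal levels with identical settings, choose representative fields, and state the dose and interval in the legend. Unless the pilot directs otherwise, the figure will use brains collected at 48 hours.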